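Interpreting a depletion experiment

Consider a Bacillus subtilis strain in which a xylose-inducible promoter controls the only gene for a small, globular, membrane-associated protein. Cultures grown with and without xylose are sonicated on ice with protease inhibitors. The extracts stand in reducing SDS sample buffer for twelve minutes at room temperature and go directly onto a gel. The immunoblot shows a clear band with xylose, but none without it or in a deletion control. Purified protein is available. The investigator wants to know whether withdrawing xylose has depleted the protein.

A hasty report would say that the protein is completely gone, although an empty lane shows only that it lies below the detection limit. The underlying reading, that depletion worked, is sound here.

A missing band deserves a different response when the extract has been boiled. Heating in SDS can erase the signal of a membrane-associated protein, including a globular one that is soluble without detergent. How widely this occurs is uncertain, and the test is to run boiled and unheated aliquots together. In this experiment, however, the samples went from ice to room temperature to the gel. No heating took place that could explain the blank, and the induced culture shows that the preparation yields a detectable band. A temperature comparison is unnecessary, and the analysis follows the normal course.

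1. Inspect a total-protein stain of the membrane. Comparable lanes exclude underloading and local transfer failure as reasons for the missing signal.
2. Confirm the identity of the band. Its absence from the deletion control establishes specificity more securely than its apparent mass does.
3. Dilute the induced extract in twofold steps into deletion extract, keeping total protein constant. Prepare these samples as before and run them beside the uninduced sample.
4. Find the most dilute sample that still gives a reliable band. If a dilution of one part in N is visible and the uninduced lane is blank, less than roughly 100/N percent of the induced level remains.
5. If an absolute limit is needed, make a similar series with known quantities of purified protein added to deletion extract.
6. Repeat with independent cultures harvested at the same time after xylose removal, since the remaining amount depends on growth and turnover.

The investigator can then report that withdrawing xylose lowered the protein to below the stated limit, and proceed to study the depleted cells.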